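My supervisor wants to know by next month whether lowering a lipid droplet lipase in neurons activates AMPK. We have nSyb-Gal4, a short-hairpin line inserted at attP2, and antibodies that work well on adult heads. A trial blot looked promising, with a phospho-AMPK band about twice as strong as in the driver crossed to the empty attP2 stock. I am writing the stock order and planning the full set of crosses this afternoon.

Empty attP2 matches the site but makes no hairpin, and merely driving one in neurons may give a doubling like ours. I will order a GFP short hairpin in the same vector, site and background, along with two against genes unlinked to AMPK. All get crossed to nSyb-Gal4 and processed alongside the existing genotypes.

My answer will be the normalized lipase signal over the GFP signal, with its confidence interval, judged against the spread of control hairpins. The artifact has not been established across drivers, so GFP over driver-only will show whether ours produces it.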